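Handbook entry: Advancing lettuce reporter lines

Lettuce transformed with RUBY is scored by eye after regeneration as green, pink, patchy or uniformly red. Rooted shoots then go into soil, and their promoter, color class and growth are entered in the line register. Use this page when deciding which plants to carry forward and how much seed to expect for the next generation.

1. Forecast 0–50 selfed seeds for uniformly deep red plants with the lettuce ubiquitin promoter. They appear male sterile, so vigor and yellow pollen do not justify the customary thousand.

2. Grow staggered wild-type donors and transfer their pollen from the first open flower, because red plants can still set crossed seed. Tag the heads and harvest about two weeks afterward.

3. Where seed is the priority, choose the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, whose pink plants are usually fertile.

4. Verify survival and yield locally, since few cultivars have been examined.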